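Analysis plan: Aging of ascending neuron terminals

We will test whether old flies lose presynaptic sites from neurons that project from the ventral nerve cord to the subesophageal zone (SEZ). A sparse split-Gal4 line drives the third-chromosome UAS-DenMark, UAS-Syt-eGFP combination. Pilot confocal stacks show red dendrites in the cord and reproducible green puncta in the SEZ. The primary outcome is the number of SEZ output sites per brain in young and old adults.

Raw counts could include false sites, because limited, qualitative evidence suggests that this reporter can label the SEZ without Gal4. Neither sparseness nor replication removes that background. At each age, we will therefore process driverless progeny of the same stock alongside experimental flies, using identical imaging settings. Variation among these controls will set the threshold. We will count only puncta that follow the axons, mapped separately with a membrane marker, in single sections and clearly exceed control signal at that location. Real terminals may coexist with background, so the SEZ stays in the analysis, but conclusions will await the controls.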